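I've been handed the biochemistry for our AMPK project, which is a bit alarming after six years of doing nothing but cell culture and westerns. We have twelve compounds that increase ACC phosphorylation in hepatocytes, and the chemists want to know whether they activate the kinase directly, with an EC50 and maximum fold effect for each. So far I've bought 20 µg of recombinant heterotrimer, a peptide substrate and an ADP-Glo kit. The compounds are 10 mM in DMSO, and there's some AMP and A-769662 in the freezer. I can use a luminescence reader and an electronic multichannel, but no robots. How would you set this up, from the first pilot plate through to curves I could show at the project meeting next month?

Get the assay working with AMP and A-769662 first, then run the twelve at low ATP conversion so that activation has room to show. Your 20 µg should cover well over a thousand small wells.

1. Check the datasheet. The enzyme must be phosphorylated on Thr172, and A-769662 needs a β1 complex. Freeze single-use aliquots at the first thaw.
2. Use white, low-volume 384-well plates. Start with 40 mM HEPES pH 7.4, 50 mM NaCl, 10 mM MgCl2, 1 mM DTT, 0.1 mg/mL BSA and 0.01% Tween-20, with 100 µM peptide and 50 µM of the kit's ATP.
3. Preincubate 2 µL enzyme with 1 µL compound for 15 minutes, then add 2 µL ATP and peptide. After the reaction, add 5 µL ADP-Glo reagent for 40 minutes, then 10 µL detection reagent for 30 to 60. Spin after each addition.
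4. In week one, titrate roughly 0.1 to 20 ng enzyme per well for 20, 40 and 60 minutes at room temperature, alongside ADP/ATP standards. Choose linear conditions giving 2 to 3% basal conversion, keeping activated wells below about 20%.
5. In week two, titrate both controls. Expect a few-fold activation, with a submicromolar EC50 for A-769662. AMP can interfere with detection, so give it matched blanks.
6. In week three, run ten threefold dilutions from 100 µM in duplicate, on three separate days. Dilute in DMSO, then buffer, for 1% DMSO throughout. Include vehicle, no-enzyme and A-769662 wells on every plate.
7. Test the compounds against an enzyme-free ADP/ATP mixture to catch detection artefacts, and retest hits without peptide.
8. Subtract blanks, divide by vehicle and fit four-parameter curves. Report EC50 and maximum fold with their spread, or just fold at the top dose if there is no plateau.

Flat curves may be real, because many compounds activate AMPK indirectly by inhibiting mitochondria. Prodrugs and isoform-selective compounds can also look inactive, so follow up negatives with hepatocyte nucleotide ratios or oxygen consumption.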